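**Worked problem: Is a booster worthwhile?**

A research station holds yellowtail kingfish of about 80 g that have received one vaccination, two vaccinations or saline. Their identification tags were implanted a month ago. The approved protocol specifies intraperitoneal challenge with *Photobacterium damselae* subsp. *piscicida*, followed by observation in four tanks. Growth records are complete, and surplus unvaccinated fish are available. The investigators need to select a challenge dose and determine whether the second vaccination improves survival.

The natural first move is to try a range of doses in unvaccinated fish and adopt one that kills most of them. In this case, that is the correct move.

It fails when kingfish with unbroken skin are exposed by a short immersion. Their skin and mucus seem largely to exclude the organism, leaving mortality low and uneven even at 10⁷ CFU/mL. Limited evidence supports making a 1–2 mm tail cut under anesthesia before such a bath. The station's protocol, however, places the inoculum beyond the skin, where its effect is dose-dependent. No additional wound is warranted, and the standard procedure applies.

1. About three weeks ahead, inject anesthetized surplus fish with a tenfold dilution series, allotting about 20 fish per dose across two tanks. Include very low doses, since something on the order of ten cells can be lethal.
2. Confirm that mortality increases with dose in both replicates, and adopt the dose that gives roughly 60–80%.
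3. On the day, anesthetize and inject all three groups identically, concealing group identity from the operator. Plate the suspension to verify the dose.
4. Place equal numbers from each group in all four tanks at about 22°C. This prevents a poor tank from being mistaken for a poor vaccine, and transmission to uninjured tankmates appears minor. Note any fish that are dropped or bruised.
5. Inspect frequently and euthanize moribund animals, counting them as deaths. Examine these and the survivors by kidney culture and PCR.
6. For each schedule, calculate relative percent survival as 100 × (1 − vaccinated mortality/control mortality). Compare the boosted and singly vaccinated groups directly, allowing for tank, and give a confidence interval for the difference.

The result describes what the booster adds once bacteria are inside the body. Any protection at the body surface lies outside its scope.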